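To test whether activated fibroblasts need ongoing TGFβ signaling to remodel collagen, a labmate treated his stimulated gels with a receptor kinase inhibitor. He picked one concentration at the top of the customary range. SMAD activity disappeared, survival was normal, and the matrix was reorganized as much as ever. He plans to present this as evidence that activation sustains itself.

That claim is premature, because the inhibitor may be supplying the stimulus. LY2109761, for example, can suppress remodeling near 2 µM but provoke it through MEK–ERK at 20 µM, with SMAD off and cells alive. He should measure remodeling across threefold dilutions from 20 down to 0.25 µM, with and without TGFβ, against matched vehicle. Suppression at intermediate doses shows that the response can still be blocked, while remodeling with inhibitor alone points to the drug. The turning point is poorly established, so he must locate it in his own cells.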